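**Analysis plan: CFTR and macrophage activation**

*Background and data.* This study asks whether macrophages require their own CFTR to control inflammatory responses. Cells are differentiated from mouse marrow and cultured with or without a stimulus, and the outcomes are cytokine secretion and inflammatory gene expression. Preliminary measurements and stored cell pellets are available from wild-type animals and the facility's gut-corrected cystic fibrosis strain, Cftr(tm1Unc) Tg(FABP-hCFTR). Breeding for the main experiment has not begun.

*Donor eligibility.* The primary analysis will exclude all animals carrying the rescue transgene. This decision matters more than any statistical choice. Despite its intestinal promoter, FABP-hCFTR produces human CFTR RNA in macrophages at about the normal level of the mouse transcript. A real requirement could therefore go undetected at any sample size, even with transgene-matched controls.

We will compare Cftr-null mice with wild-type littermates. F508del or G551D lines are acceptable once shown to be free of gut correction. Should obstruction prevent their use, we will substitute LysM-Cre deletion with Cre-matched controls and report its measured efficiency.

*RNA verification.* Because genotype does not establish what a cell expresses, DNase-treated RNA from differentiated macrophages will undergo two assays. One will be mouse-specific and target the disrupted region, and the other will detect human CFTR. Each run will contain wild-type macrophages, CFTR-expressing human epithelial cells, and controls lacking reverse transcriptase.

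Where homology requires cross-species primers, amplification with those primers alone will be provisionally assigned to the transgene. The product will be sequenced to rule out residual mouse RNA. After confirming similar efficiencies for both species, we will calculate:

- ΔCt = Ct(CFTR) − Ct(reference gene)
- ΔΔCt = ΔCt(mutant) − ΔCt(wild type)
- Relative abundance = 2^(−ΔΔCt)

*Protein verification.* We will use an antibody reactive with mouse and human CFTR, with transgene-free null cells as the negative control where available. Point mutants will instead require a functional test, since their RNA and protein may persist.

*Interpretation.* Conclusions about whether CFTR is needed will rest solely on verified deficient cells. The preliminary data will appear separately, labeled as coming from macrophages that lack mouse Cftr but probably express human CFTR, and the stored pellets will be tested as above. We will not claim that the transgene restored function, because its channel activity in these cells and the effect of removing it remain unestablished.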